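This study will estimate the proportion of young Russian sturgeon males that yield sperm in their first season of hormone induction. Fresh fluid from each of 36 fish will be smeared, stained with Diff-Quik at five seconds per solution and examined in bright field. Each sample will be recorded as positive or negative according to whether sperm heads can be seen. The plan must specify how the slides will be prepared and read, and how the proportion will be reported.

The planned stain will be retained. Diff-Quik causes trouble with fresh Russian sturgeon sperm when cells are to be measured, since standard or one-minute steps swell the heads and five-second steps leave the tails barely visible. This study asks only whether heads are present. Five seconds per solution is adequate for viewing them, and the outcome requires neither a dimension nor a visible tail.

The work will proceed as follows.

1. Staff will dry the area around the genital opening and collect fluid with clean equipment for each fish, so that sperm cannot be carried between samples.
2. They will make two thin smears per sample and allow them to dry.
3. Each smear will receive five seconds in fixative, five in solution I and five in solution II, followed by a rinse and air-drying.
4. A person who is not reading the slides will replace the fish identifiers with codes.
5. Two readers will independently search each smear in the same fixed pattern, at the same magnification. A sample will count as positive if recognisable sperm heads appear on either smear, whether or not their tails can be seen.
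6. The readers will settle disagreements by viewing the slide together before the codes are broken. Unreadable smears will be remade where fluid remains, and otherwise recorded as missing.
7. The analyst will divide the number of positive males by the number with a known outcome. Males that give no fluid will count as not yielding sperm and will also be listed separately.

The report will give the counts, the number of missing outcomes and the proportion with a 95% Wilson confidence interval. All 36 fish will be assessed on this basis, using the five-second Diff-Quik procedure as proposed.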